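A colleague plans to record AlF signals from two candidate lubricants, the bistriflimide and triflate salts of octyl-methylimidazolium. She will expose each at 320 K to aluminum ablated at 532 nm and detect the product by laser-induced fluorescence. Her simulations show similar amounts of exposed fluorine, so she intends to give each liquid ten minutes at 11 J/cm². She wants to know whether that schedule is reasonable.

The schedule will shortchange the triflate. Even at about 42 J/cm², it gives 10–15 times less AlF than bistriflimide, despite the similar simulated exposure.

Raise the fluence to about 42 J/cm², which makes triflate quantifiable, though possibly at some cost in surface sensitivity. Alternate the two liquids at that setting, subtract background, and integrate the signals. Divide triflate by bistriflimide and compare the result with the simulated exposure ratio. If they are far apart, set the averaging from the measured ratio. For equal relative precision, a tenth of the signal needs about ten times the shots when photon counting limits you, and about a hundred times when background noise does. Before describing either lubricant's outer surface from these yields, get confirmation from another technique.

Why does triflate give so little? Most likely it draws aluminum into competing reactions or destroys AlF before it can escape, although neither explanation has been confirmed. The remedy is the same in either case. Drop the equal ten-minute slots and write the schedule after the high-fluence comparison.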